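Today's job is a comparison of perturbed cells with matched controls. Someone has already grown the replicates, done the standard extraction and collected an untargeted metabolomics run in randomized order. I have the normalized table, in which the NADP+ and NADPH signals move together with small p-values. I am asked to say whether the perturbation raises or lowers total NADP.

I need to remeasure fresh cells before naming a direction. That means a cold, acidic extraction, neutralization after about three minutes, and same-day targeted LC-MS with each form calibrated separately. I'll spike each into spare samples from both groups to check recovery and conversion, then compare their molar sum per unit protein.

Routine handling can lose these cofactors unevenly between groups, enough to flip the sign, and neither randomization nor small p-values excludes that. Meanwhile, I'll scan precursors and pathway products for contradictions. If the assays disagree, I'll say so and trust the validated one.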